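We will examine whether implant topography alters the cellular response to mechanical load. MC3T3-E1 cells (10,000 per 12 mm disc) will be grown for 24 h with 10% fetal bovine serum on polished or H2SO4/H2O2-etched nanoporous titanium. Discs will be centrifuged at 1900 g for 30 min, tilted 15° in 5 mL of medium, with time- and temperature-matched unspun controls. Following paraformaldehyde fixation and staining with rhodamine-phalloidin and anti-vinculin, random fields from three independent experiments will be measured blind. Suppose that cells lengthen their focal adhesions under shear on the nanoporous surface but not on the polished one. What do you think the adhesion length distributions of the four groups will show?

Spinning a tilted disc directs part of each cell's buoyant weight along the surface, loading the adhesions that vinculin staining reveals. Although 1900 g sounds enough to strip cells off and leave a biased sample, cells are only slightly denser than medium. The force is roughly a couple of nanonewtons per cell, and only part is tangential, well below what detaches osteoblasts spread for 24 hours. Thirty minutes is long enough for adhesions to grow.

All four distributions should be right-skewed and overlapping. The spun nanoporous group should shift towards longer adhesions than its unspun control, with a higher median and heavier tail, while the two polished groups should nearly coincide, whatever the baseline difference between surfaces.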